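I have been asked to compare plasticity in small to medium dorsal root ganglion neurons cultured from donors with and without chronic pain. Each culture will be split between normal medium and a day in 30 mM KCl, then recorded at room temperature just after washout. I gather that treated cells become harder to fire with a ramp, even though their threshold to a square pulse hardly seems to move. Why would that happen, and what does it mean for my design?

The likeliest explanation is a loss of sodium current. In mouse neurons that current does fall after KCl, and it falls more during voltage ramps than during steps. Extra leak or potassium conductance might also play a part, and I would be extrapolating the mechanism to humans.

My design can rest on the firing changes, which do occur in human cells. Every neuron will get 1 s ramps and 1 s steps from −60 mV, in 100 pA increments to a maximum of 10 nA. I will count spikes at each whole multiple of step rheobase through four, where the reduced firing shows. Stopping at the first step-evoked spike could make both donor groups look as though they never adapted.

A neuron that fires to steps but to no ramp stays in, scored at 10 nA. I will report how common such cells are and also analyze responders separately, because my ceiling affects the size of the shift and the responder-only rise is marginal.

Whether pain history matters is the open question. I will test it on each donor's treated-versus-control difference in ramp rheobase and fourfold spike count.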